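Does vigorous growth on selective medium prove that cells contain what was put into them? Consider yeast given a CRISPR plasmid with two copies of one promoter. The largest colonies tend to be poorly edited, probably because recombination between the copies removes the costly editing machinery and spares the marker. Selection demands only survival, and cells that manage it without the expense will outgrow those that pay.

**Worked case**

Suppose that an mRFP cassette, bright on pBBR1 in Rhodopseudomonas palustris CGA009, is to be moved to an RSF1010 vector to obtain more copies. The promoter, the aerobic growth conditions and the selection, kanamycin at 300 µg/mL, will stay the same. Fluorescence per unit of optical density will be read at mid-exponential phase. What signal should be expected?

The plasmid corresponds to the editing machinery, and the turbid flask to the reassuring large colony. If cells can drop the plasmid and still divide, the flask will be dim, and RSF1010 will be wrongly dismissed as a low-copy origin. The escape route differs, however. The yeast keep their marker, whereas these bacteria apparently do without it, probably because kanamycin kills slowly and incompletely. The remedy is therefore a different drug.

Which constructs fail cannot be deduced. In this strain, kanamycin equals gentamicin for mRFP on pBBR1, but on RSF1010 it leaves less than one plasmid per chromosome. Expect about a seventh of the signal obtainable with gentamicin, which sustains some 40 copies.

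Build the vector for gentamicin at 300 µg/mL. Verify that wild type stops growing promptly and does not recover within ten days on drug-free plates. Then measure the finished construct's marker against the chromosomal gene dxs by qPCR, rejecting any ratio below one.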